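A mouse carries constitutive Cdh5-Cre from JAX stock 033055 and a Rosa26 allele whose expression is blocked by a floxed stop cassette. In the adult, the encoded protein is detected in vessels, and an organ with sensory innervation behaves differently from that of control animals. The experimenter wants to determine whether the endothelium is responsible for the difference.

Assume that sensory neurons express the allele too, and test a second driver before assigning the effect to endothelium. This follows from how expression arises.

Cre removes the stop cassette once, and every descendant inherits the deletion. Rosa26 then sustains expression. The positive population therefore includes any cell whose ancestors made enough Cre, regardless of present Cdh5 activity.

For this stock, that population comprises endothelium, its blood descendants, and nearly all neurons of the nodose and lumbar dorsal root ganglia. Sympathetic stellate neurons fall outside it. Transient embryonic promoter activity is the inferred explanation.

Comparing Cre-positive with Cre-negative animals thus combines vascular, blood and sensory effects. Tie2-Cre (JAX 008863) retains the first two while sparing dorsal root ganglion neurons. Repeat the experiment with it, keeping the allele unchanged and verifying endothelial activity under both drivers. An effect that requires neuronal recombination implicates neurons without excluding a vascular contribution.

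Finally, test the premise, which rests on a single allele. Costain the relevant ganglia from several untreated adults per cross for NeuN and an endothelial marker, then calculate the fraction of neurons expressing the protein.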